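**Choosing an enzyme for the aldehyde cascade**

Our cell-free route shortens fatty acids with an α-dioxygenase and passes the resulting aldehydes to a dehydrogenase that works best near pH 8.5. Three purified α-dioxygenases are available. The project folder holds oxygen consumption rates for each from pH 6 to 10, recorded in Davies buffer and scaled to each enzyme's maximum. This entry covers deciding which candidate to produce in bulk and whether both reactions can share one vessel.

1. **Remeasure the profiles before ranking candidates.** Davies buffer exposes the enzymes to phosphate at every pH, and α-dioxygenases can lose much of their activity in it. Suppression may differ with pH and homologue, so even scaled curves could make you discard a good enzyme or split the cascade needlessly.

2. **Make three separate 0.2 M stocks.** Per 100 mL, use 1.64 g anhydrous sodium acetate for pH 6, 2.42 g Tris base for pH 7–9, or 1.50 g glycine for pH 9–10. Titrate at assay temperature, using HCl for the first two and NaOH for glycine. Assay at 0.1 M.

3. **Obtain a reference rate for each candidate.** Measure initial oxygen uptake in Tris at pH 7 and 25 °C with 2 mM myristic acid and 1% (v/v) Triton X-100. Hold the detergent constant because it raises activity substantially.

4. **Cover the range, running both Tris and glycine at pH 9.** Plot the buffers separately. A difference at shared pH is a buffer effect, which averaging would conceal. Confirm narrow optima in another buffer.

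5. **Check pH before and after each reaction.** Acetate at pH 6 and Tris at pH 7 buffer weakly, although they should cope with turnover of roughly 0.25 mM oxygen. Neither holds pH 6.5 well. Low rates in acid may also reflect poor substrate solubility.

6. **Test whatever buffer arrives with the dehydrogenase.** Add increasing amounts to the reference assay at matched pH and ionic strength, and reject it if rates decline beyond replicate scatter. PIPES, HEPES and MOPS can inhibit, while MES and TAPS are unvalidated. Evidence covers few enzymes, so test every candidate.

7. **Decide from the new rates per milligram at pH 8.5.** Try the best candidate with the dehydrogenase in a small Tris reaction before committing to bulk production.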